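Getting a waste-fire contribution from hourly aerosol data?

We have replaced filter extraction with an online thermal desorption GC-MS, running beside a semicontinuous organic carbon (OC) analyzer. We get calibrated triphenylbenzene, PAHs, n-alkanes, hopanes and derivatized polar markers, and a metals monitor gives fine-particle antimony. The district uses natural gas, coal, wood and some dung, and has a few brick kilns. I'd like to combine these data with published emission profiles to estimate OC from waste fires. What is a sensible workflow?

**Best answer:** Most marker concentrations are sums over several sources, and a source with very little OC can supply much of one marker. That holds whichever instrument measures them.

Chemical mass balance fits C_i = Σ_j F_ij S_j, with F the marker-to-OC ratio and S the source OC. Gas emissions can be so rich in PAHs that a replacement source needs far more carbon to explain them, roughly S_gas × F_gas/F_source. Omitting gas worth a percent or two of OC can therefore lift waste burning by around half. Triphenylbenzene is just one weighted observation resisting that pull.

1. Include natural gas in your base run, even though nothing traces it uniquely. This is the step to get right. Screen other minor sources by F_ij S_j/C_i, dropping them only if they explain little of every fitted marker.
2. Fit triphenylbenzene alongside PAHs, odd and even alkanes and your other markers, with realistic uncertainties. Read the modified pseudo-inverse normalized matrix to learn which species actually control waste burning.
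3. Examine collinearity. If kilns are inseparable from biomass and you exclude them, say that their OC may be unapportioned or assigned elsewhere.
4. Run again with gas removed and nothing else changed. Compare every source, weighing local fuel use, residuals, R² and χ². Expect the last two to move very little. A smaller unapportioned remainder doesn't demonstrate improvement, and excess predicted triphenylbenzene suggests waste is covering for another source.
5. Substitute waste and biomass profiles one at a time. A smoldering profile can nearly double waste OC, and biomass can shift severalfold. Match local fuels, using stigmastanol as evidence of dung.
6. Plot logged triphenylbenzene against logged antimony as a qualitative check, expecting only moderate correlation.
7. Publish the base estimate with its sensitivity range.

These magnitudes are tentative and haven't been verified against known contributions. Let your own reruns establish the sensitivity of hourly data.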